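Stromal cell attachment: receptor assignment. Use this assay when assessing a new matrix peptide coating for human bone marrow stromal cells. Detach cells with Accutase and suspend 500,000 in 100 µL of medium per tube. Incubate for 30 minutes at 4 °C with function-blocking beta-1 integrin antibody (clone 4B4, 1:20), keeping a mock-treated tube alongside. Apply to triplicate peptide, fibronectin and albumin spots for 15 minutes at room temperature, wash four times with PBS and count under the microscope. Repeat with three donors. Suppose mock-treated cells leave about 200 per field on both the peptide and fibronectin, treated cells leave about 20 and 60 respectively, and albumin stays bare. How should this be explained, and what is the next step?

Let's imagine that we assign this peptide to a beta-1 integrin and later prove wrong. Which step could have fooled us? Bare albumin rules out general stickiness, and the mock tube covers detachment and chilling. Neither tells us what happens when a cell is coated with antibody, so we should ask whether any surface-bound IgG would hinder attachment. Fibronectin cannot settle that, because binding falls there too.

How large would the effect need to be? We lose 90% of attachment on the peptide and 70% on fibronectin. An IgG is only about 10 to 15 nm across, and antibody bound to one antigen covers a small fraction of the cell surface. Antibodies against unrelated surface proteins generally leave integrin adhesion largely intact, so a tenfold fall from coating alone is implausible. Meanwhile, 4B4 is an established inhibitor of beta-1 function, and the fibronectin result is what we would expect from it: alpha-5 beta-1 is blocked, while receptors such as alpha-v beta-3 can still hold some cells.

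We could also overinterpret the result, since beta-1 might strengthen an attachment that another receptor initiates. With only 15 minutes at room temperature, though, there is little time for spreading or matrix secretion, so direct recognition is the simpler explanation.

We should read this as attachment to the peptide being mediated mainly by beta-1 integrins, with fibronectin attachment partly dependent on them. The remaining 20 cells per field could reflect incomplete blockade and need not imply a second receptor. Next we identify the alpha partner, using flow cytometry to see what is expressed and then blocking antibodies or knockdown. We would start with alpha-1, alpha-2 and alpha-11 for a collagen-like sequence, or alpha-5 and alpha-v for an RGD sequence. An isotype-matched antibody that binds the cells without blocking adhesion fits easily into that panel.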